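How often do I identify a band just because it sits somewhere plausible? Today's reading offers two warnings.

People seeking self-cleaving DNA collect the shortened product from a urea gel. With salt carried over, some uncut, guanine-rich strands fold tightly enough to reach the same spot. They get counted as product, and sequences that cut nothing can take over the selection.

A protein secreted by yeast can deceive in the opposite direction. Proteases remove part of it, but attached sugars hold the remainder back on the gel. The fragment sits high enough to be accepted as complete.

In each, some other property makes up for a difference in length, and the wrong molecule passes for the desired one.

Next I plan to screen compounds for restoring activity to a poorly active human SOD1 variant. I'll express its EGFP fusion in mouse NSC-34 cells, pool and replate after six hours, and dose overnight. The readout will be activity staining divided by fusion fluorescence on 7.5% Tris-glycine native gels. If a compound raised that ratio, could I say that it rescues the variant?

Again, distance travelled would be my only evidence for the source of a signal, and anything else reaching that spot would be included. The fusion is my desired product, and mouse SOD1 is the impostor. Charge and shape can disguise their mass difference, much as folding and sugars disguise length. A compound that boosted only the host enzyme could increase clearing without changing fluorescence, and I'd record a false rescue. The DNA can be desalted and heated to remove the confusion, but unfolding my samples would destroy the activity.

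So I need to move the fusion. Under these conditions SOD1-EGFP migrates too near mouse SOD1 to be measured accurately, while SOD1-tdTomato is far enough away. I'll screen with tdTomato and use EGFP only for imaging and denaturing immunoblots. Untransfected and inactive G85R controls, with and without compound, should show no clearing at the fusion positions. Once that holds, I'll calculate ratios with the host band left out.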